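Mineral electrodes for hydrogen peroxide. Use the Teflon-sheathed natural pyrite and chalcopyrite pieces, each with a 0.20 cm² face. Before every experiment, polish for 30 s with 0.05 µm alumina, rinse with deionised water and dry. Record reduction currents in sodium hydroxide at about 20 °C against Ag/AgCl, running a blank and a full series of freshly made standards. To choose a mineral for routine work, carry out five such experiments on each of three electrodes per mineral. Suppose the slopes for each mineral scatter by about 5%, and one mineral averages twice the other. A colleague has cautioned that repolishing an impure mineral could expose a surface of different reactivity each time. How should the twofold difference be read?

Natural sulfides contain inclusions and vary from grain to grain, so polishing could in principle change the response. To account for this result, however, it would have to shift slopes by something approaching a factor of two, and consistently in favour of one mineral. Every experiment here begins with a fresh polish, so the fifteen slopes per mineral already sample that variation, along with differences between electrodes. All of it together amounts to about 5%, which is small beside a twofold gap. Even counting only the three electrodes as independent replicates, the minerals are clearly separated. Each run also has its own blank and standards, and the face area, electrolyte, temperature and reference are the same for both.

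Read the difference as real and reproducible. Under these conditions, one mineral gives twice the current per unit of peroxide concentration, with similar relative repeatability after polishing. Choose the mineral with the steeper slope as the more sensitive electrode for routine work.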